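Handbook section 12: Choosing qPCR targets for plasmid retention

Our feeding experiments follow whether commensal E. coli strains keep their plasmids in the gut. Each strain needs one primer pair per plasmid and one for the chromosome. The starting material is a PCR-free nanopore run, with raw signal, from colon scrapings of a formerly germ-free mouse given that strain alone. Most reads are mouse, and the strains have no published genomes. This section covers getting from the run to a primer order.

The primers depend on a correct plasmid list. Reads that fail to align to mouse still contain mouse repeats, which can assemble into convincing circles. An assay against one would track host DNA. Build the list from reads bearing Dam 6-methyladenine (6mA), which E. coli has and mice lack.

1. Basecall with a 6mA model matched to the flow cell. Stay in BAM format, because FASTQ conversion usually loses the MM and ML modification tags.
2. Align to the most complete mouse genome, including mitochondria. Save the aligned reads as negative controls.
3. Find Dam sites in each read's own sequence, expecting about one per 256 bases. Ignore Dcm, whose calls are unreliable without reference correction.
4. Count probabilities above 0.8 as methylated and below 0.2 as unmethylated, leaving out ambiguous calls. Calculate score = methylated / (methylated + unmethylated).
5. Keep only the methylated non-mouse reads. This is the step that protects the primer order. Begin with three or more called sites and a score of at least 0.5. These values are unvalidated, so plot both groups and move the cutoff into the valley below the methylated peak, where almost no controls pass.
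6. Divide selected bases by expected genome size to get depth, since unselected totals exaggerate it. Subsample now if necessary, then assemble.
7. Confirm a simple graph and a dam gene. Accept plasmids that are methylated and do not match mouse repeats.
8. Also assemble all non-mouse reads and a random subset as large as the selection. Supporting evidence is limited, and this shows what selection contributes with your chemistry.
9. Search rejected reads for short or site-poor plasmids, which the filter can miss, and confirm candidates by PCR. Then design primers to unique regions of the chromosome and each accepted plasmid.

Do not use this procedure for amplified DNA, Dam-negative strains or separating two Dam-positive species.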